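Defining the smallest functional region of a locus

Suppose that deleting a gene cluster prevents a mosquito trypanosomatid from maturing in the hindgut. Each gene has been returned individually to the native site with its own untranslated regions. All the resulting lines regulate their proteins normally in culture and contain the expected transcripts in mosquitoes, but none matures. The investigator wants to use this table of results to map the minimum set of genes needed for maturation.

Such tables usually arise from measurements made in two places. Protein is checked in culture, where cells are plentiful, while the scarce insect material goes to RNA assays and stage counts. Protein in the insect is simply assumed. Because trypanosomatid regulation is largely post-transcriptional, a construct can pass both checks yet yield no detectable protein in the gut. A map built on it could demand several genes where one would do. Each negative entry therefore needs the following test.

1. Infect mosquitoes in parallel with wild type, the deletion, the single-gene line and a whole-locus add-back. Preserve the original gene order and spacing, and match copy number where possible.
2. Dissect hindguts when wild type expresses the protein. If expression begins before the lines diverge, sample then too, since a difference at that point is harder to blame on arrest.
3. Detect the protein by immunofluorescence, with cultured add-back cells alongside at identical settings. Using cells from the insect matters most. Sugar medium and gut homogenate cannot stand in for it.
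4. Set background from gut-derived deletion cells. Assign stages by morphology, independently of the stain, and compare intensity and the positive fraction within each stage.
5. Accept the construct only if protein appears at the expected stage and location, at levels comparable to the rescuing whole-locus line.

An accepted construct that fails to rescue shows that its gene alone is insufficient in that background. Protein missing from a stage that expresses it in controls casts doubt on the construct. If the stage is never reached, its absence may be cause or effect. These last two outcomes enter the map as unresolved. Another construct design may help, although unregulated episomal expression can itself mislead.

The evidence for such expression loss is narrow and qualitative, and its frequency and mechanism are unknown. Staining reveals whether a particular line is affected.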